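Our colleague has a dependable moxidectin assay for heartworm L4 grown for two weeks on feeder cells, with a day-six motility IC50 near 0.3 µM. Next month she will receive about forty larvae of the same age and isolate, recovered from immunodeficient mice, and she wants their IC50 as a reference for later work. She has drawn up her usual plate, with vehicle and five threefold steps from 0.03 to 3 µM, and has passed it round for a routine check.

This plate will probably show larvae moving in every well. Mouse-reared L4 can need a hundred times more moxidectin than cultured L4, or more, so she should expect an IC50 in the tens of micromolar. Larvae on feeder cells stay motile but are stunted, often moult incompletely and have a deteriorating cuticle and gut. That frailty is the likely, though unproven, reason they are so easily paralysed.

The first change below matters most.

1. Raise the top dose to 300–1,000 times the cultured IC50, reaching at least 100 µM if solubility allows.
2. Put most larvae at high doses, keeping one dose at the old IC50. Vehicle plus 0.3, 3, 10, 30, 60 and 100 µM allows five larvae each. Add 200–300 µM only if it stays dissolved.
3. Before the larvae arrive, check the top doses for precipitate in complete medium. Match the vehicle control to the highest solvent level, and report concentrations as nominal because moxidectin dissolves poorly.
4. Run cultured larvae alongside on her usual series. Compare length and moulting, expecting the cultured ones to be about half as long.
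5. Fit day-six percentage immotile at concentration C as bottom + (top − bottom) × C/(IC50 + C).
6. Check that the observed responses straddle 50%. If they never reach it, report the IC50 as above the highest usable dose. If there is no upper plateau, call the estimate approximate.

The evidence for the size of this shift is thin, so she should trust only its direction and order of magnitude, and let her parallel plates show the gap for this isolate. A high value would not itself mean resistance, since moxidectin can reduce larval numbers in mice even when paralysis in a dish takes very high concentrations.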